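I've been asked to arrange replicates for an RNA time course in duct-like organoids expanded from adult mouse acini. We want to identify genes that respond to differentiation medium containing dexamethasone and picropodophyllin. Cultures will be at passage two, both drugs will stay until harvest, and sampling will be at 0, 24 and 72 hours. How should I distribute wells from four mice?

The inducers never come out, and I'll be watching the start of a longer process. That combination can flatter a protocol, because a good start says little about the finish. In these organoids, keeping both drugs past day 4 blunts the late rise in Amylase and Cpa1, even as ductal and proliferation markers fall reassuringly.

But that requires cultures that go beyond day 4, and my last wells are lysed on day 3. All exposure falls within the period when the drugs initiate redifferentiation, and there is no later stage for them to spoil.

I'll therefore feed 10 µM dexamethasone and 0.2 µM picropodophyllin on days 0 and 2 and leave them until collection. Each mouse will supply every time point, with matched maintenance-medium wells, giving four biological replicates to analyse paired by animal.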